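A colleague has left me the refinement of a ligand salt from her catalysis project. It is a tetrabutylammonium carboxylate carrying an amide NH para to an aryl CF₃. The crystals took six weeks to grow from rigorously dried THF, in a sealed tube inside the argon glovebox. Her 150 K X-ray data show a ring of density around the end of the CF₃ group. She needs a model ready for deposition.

Six weeks gives me brief pause, since basic salts of this kind can hydrolyse from CF₃ to COOH on long standing in aqueous solvent. That requires water, however, and these crystals grew sealed in dry THF. The ring of density is just what a rotating CF₃ produces.

I will therefore use the ordinary treatment: two staggered sets of fluorines, occupancies adding to one, and similarity restraints on distances and displacement parameters. Once the residual map is featureless and the ellipsoids look reasonable, I can prepare her deposition file.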